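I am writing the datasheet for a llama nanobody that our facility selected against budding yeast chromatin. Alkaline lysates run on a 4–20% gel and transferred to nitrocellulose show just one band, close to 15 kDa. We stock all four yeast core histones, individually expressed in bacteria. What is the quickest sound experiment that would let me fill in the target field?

Use one gel that tests pairs as well as individuals. Your band could belong to H2A–H2B jointly, because these histones run close together and can apparently refold as a dimer once SDS washes away. Testing only individuals could send you hunting for a nonexistent modification.

Keep the 4–20% gel and your transfer settings. Run lysate, then H2A, H3, H2B and H4 in that order to keep partners apart. After a buffer lane, run equimolar H2A/H2B, H3/H4 and all four. Give each histone the same load wherever it appears, roughly 0.5–1 µg. Check Ponceau staining and include a strip without nanobody.

If an individual reacts, list it. If only a pair does, soak strips bearing each subunit in its partner or in buffer, then wash and probe. This overlay should restore signal only with the partner. Also compare subunits and assembled complexes by ELISA, verifying coating with conventional antibodies. Both checks matter because the published basis is just one nanobody.

When they agree, list the complex, without claiming that both chains are contacted.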